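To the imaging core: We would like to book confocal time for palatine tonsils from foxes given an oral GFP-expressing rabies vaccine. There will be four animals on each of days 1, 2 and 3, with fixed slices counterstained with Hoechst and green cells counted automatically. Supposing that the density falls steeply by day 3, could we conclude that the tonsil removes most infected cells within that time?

Thank you for the outline. Your comparison runs across infections of different ages, and relies on one signal being equally visible at every age. Whenever a label can disappear while its bearer remains, a falling count has two explanations: the objects have gone, or they can no longer be seen. The count alone cannot separate them.

Here the label is native GFP. In fox tonsil it matches viral nucleoprotein (N) on day 1, but on days 2 and 3 some cells stain strongly for N with no detectable green. Probably N builds up in stable inclusions while soluble GFP is lost sooner. The evidence is qualitative, so we can't offer a correction factor, but your later counts would run low and could suggest clearance where little had occurred.

To address removal, define infection by N staining and record GFP only as an attribute of each cell. Please stain with rabbit anti-N and an Alexa 568 secondary, and send unvaccinated and secondary-only controls for the threshold. We will locate foci in the N channel, count nucleated cells with cytoplasmic N, and read GFP afterward. Steady N density with falling green density would point to reporter loss. A fall in N density itself is what would support your conclusion.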